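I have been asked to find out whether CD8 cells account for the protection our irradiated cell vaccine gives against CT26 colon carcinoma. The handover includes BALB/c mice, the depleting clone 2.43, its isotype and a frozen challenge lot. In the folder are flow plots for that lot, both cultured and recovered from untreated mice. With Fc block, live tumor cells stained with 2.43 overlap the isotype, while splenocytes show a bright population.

I should run the ordinary depletion, crossing vaccine or control with 2.43 or isotype. I would need another design if the tumor carried CD8, since the antibody might then suppress it and disguise lost protection. Being a carcinoma wouldn't rule that out, but the plots do: this lot is negative with the depleting clone, in culture and in vivo. I'll confirm depletion and good tumor growth in depleted controls, calculate protection as control minus vaccinated mean log burden, and take its reduction under 2.43 as the CD8 contribution.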